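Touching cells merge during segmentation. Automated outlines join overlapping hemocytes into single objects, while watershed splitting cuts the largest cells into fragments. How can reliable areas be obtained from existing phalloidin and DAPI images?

Use the DAPI nuclei as seeds and grow cell outlines through the phalloidin image. Ordinary watershed splits on shape, so it fragments large, irregular cells, whereas seeding gives one object per nucleus.

1. Correct uneven illumination, then find nuclei with IdentifyPrimaryObjects in CellProfiler. Check that large nuclei are not being split.
2. Run IdentifySecondaryObjects on phalloidin with the Propagation method. Set the threshold low enough to capture thin edges, using a log transform if bright, round cells dominate.
3. Exclude cells at the image border and those sharing more than roughly a quarter of their outline with neighbors. Where cells truly overlap, a single plane usually cannot show which owns the area.
4. Review overlays for binucleate cells and for small cells sitting on large ones, since both create false splits.
5. Trace about 50 cells by hand, blinded and spanning sizes and genotypes. Agreement within about 10%, with no size trend, is a reasonable target. Then freeze the settings.

If boundaries remain poor, try Cellpose with both channels and fine-tune it on 5 to 10 corrected fields that include your largest cells. For a small dataset, tracing a random sample may be faster.

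Record the excluded fraction per genotype, because large cells touch more often and dropping them biases areas downward. Check that your conclusion holds with and without touching cells.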